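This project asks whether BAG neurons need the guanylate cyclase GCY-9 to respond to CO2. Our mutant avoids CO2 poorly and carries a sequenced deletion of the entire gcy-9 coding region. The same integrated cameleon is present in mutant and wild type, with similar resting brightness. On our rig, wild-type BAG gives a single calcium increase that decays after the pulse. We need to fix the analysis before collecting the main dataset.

We will compare this mutant directly with wild type. A single allele can mislead when it alters only regulatory DNA, because it may disrupt behavior while leaving some gene function in the imaged cell. A true null must then be imaged alongside it. Our deletion removes the whole coding region, so BAG cannot make GCY-9, and this strain already tests requirement.

1. We will confirm that the imaging stock is homozygous for the deletion and raise both genotypes under the same conditions.
2. We will use identical illumination and exposure. Losing a signaling gene can weaken the promoter driving a sensor, but our strains are similarly bright, so longer exposures are unnecessary.
3. We will record roughly 15 animals per genotype, interleaved over several days. Each will receive a three-minute pulse of 3% CO2 in 21% O2. Mock switches will reveal any flow or movement artifacts.
4. We will subtract background and calculate (Rf − R0)/R0 from YFP/CFP. R0 will be the mean over the 30 seconds before onset. Rf will be the mean in a window around the wild-type peak, fixed before mutant traces are examined. One window suffices because there are no opposing phases to cancel.
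5. We will exclude recordings only for technical faults, such as lost focus, judged without knowledge of genotype.
6. We will report the difference between genotypes with a confidence interval, treating each animal as one observation and accounting for recording day. Before calling a response absent, we will check that one of wild-type size would exceed the noise.

Loss of the increase will support a requirement for GCY-9, while any remaining response will suggest another pathway. Because the gene is missing throughout the animal, a further claim that it acts within BAG would call for cell-specific rescue.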